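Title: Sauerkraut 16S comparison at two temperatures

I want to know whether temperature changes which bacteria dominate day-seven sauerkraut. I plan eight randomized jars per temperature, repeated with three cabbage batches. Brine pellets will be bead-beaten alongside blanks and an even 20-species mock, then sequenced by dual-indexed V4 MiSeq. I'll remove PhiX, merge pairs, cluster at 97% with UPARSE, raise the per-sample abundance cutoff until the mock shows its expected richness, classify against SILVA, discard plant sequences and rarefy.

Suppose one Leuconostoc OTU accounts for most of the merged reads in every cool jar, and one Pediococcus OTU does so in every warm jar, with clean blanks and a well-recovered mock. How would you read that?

An OTU's name usually comes from one representative sequence, while its count includes every read assigned within the clustering radius. That makes the difference between your jars and the identity of the dominant organisms separate questions.

The difference looks secure. Randomization across three cabbage batches makes starting flora an unlikely explanation, and clean blanks argue against reagent contamination. Index misassignment could hardly create a majority, and your mock-tuned cutoff mainly threatens rare taxa. Removing plant reads cannot have manufactured dominance, because these OTUs already make up most merged reads. Extraction bias is constrained by the mock. Copy number and DNA from dead cells can distort proportions, so these are shares of brine DNA, but neither readily explains such a consistent switch.

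The Pediococcus label is less secure. V4 is only about 250 bases long, so a 97% cluster admits roughly seven differences. Pediococcus and some lactobacilli, including the Lactiplantibacillus plantarum and Levilactobacillus brevis groups, are close enough here to risk sharing an OTU. Those lactobacilli are also very plausible occupants of warm, week-old sauerkraut. Jars containing little Pediococcus could therefore give your result if their reads mapped to a Pediococcus centroid. The mock would expose this only if it contained those close neighbours, and tuning it to the expected richness does not demonstrate resolution. Leuconostoc is distant enough from that group for the temperature contrast to survive.

I would conclude with good confidence that temperature changes which group dominates the day-seven reads, possibly by altering the pace of succession. Before naming the warm group, I would take one precaution: denoise the existing reads into exact sequence variants and compare those within that OTU, jar by jar, against Pediococcus and lactobacillus references. If the dominant variants match Pediococcus distinctly, keep the name. Until then, call it a Pediococcus/lactobacillus cluster.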